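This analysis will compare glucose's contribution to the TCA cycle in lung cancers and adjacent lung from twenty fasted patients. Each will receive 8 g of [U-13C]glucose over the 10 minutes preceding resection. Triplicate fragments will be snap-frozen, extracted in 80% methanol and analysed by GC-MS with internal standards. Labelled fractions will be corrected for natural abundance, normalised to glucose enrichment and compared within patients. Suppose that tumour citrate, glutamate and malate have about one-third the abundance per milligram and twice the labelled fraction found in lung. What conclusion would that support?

The tempting reading is that tumours send twice as much glucose into the TCA cycle. If that proved wrong despite sound standards and corrections, the likely fault would be sampling time. Labelled fraction reports a source's relative contribution, independently of pool size, at isotopic steady state. Before then, it also depends on how quickly the existing unlabelled pool is replaced.

A ten-minute bolus is very unlikely to achieve steady state. Label must pass through pyruvate, exchange with lactate and mix into a large glutamate pool, which takes roughly tens of minutes to hours. Early enrichment therefore approximates labelled influx multiplied by time and divided by pool size. Normalising to glucose enrichment corrects for the precursor, but not for this lag.

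The effect is large enough to explain the whole result. With identical influx, a pool one-third the size would show up to three times the enrichment, falling towards equality as both pools equilibrate. Twofold lies within that range. Indeed, one-third the abundance multiplied by twice the fraction gives only two-thirds as much labelled metabolite per milligram in tumour. That does not establish lower flux either, because label also leaves these pools.

The data support the conclusion that glucose carbon reaches the cycle in both tissues, directly or through circulating lactate, and that tumour pools are smaller and more enriched at this early time. They do not establish a greater glucose contribution or oxidation rate. Comparing contributions requires a primed infusion over a few hours with evidence of a labelling plateau, while comparing fluxes requires time courses modelled with pool sizes.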